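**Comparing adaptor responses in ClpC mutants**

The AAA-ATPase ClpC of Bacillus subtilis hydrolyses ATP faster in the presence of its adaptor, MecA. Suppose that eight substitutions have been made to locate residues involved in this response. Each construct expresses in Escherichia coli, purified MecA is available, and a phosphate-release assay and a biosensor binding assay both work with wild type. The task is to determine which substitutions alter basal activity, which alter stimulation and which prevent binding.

Prepare every protein both with and without ADP. A single shared protocol appears fair, but variants can respond differently to the absence of nucleotide, so that one seems inactive while another's defect goes unseen. Brief incubation with ATP before the assay cannot be relied on to erase this history.

1. Divide each cell suspension, including wild type, before lysis. Purify one half without added nucleotide. For the other, include 1 mM ADP in every buffer through size exclusion. Hold magnesium and all other components constant.
2. Determine protein concentration with a dye assay such as Bradford, since ADP interferes with ultraviolet readings.
3. Record both yields. Better recovery with ADP is a warning, although variants with good yields can also change phenotype.
4. Calculate free ADP carryover as buffer concentration divided by dilution factor. Diluting 1 mM fortyfold gives 25 µM. Equalise final ADP across assays so that direct inhibition is not confused with purification history.
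5. Measure specific activity alone and with saturating MecA. Report both rates and the stimulated-to-basal ratio, because a raised basal rate can lower the ratio by itself.
6. Measure binding for both preparations, using the same ATP concentration in sample and running buffer. Inspect dissociation, as an unstimulated variant may bind but fail to release.
7. Compare each mutant with wild type from the same condition, and repeat with independent preparations.

A defect found in both conditions is more securely assigned to the substitution. Binding in either condition shows that the mutant can bind. Report conflicting results together, each with its purification condition. Where cellular data exist, a mutant that functions in cells despite apparently losing a required interaction deserves repurification.

This procedure rests on one enzyme and one ADP concentration, so pilot both conditions with ClpC. ADP can also reduce yield or binding response, and it is unknown which preparation better represents the cell. Examine folding, assembly and bound nucleotide before proposing a mechanism.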